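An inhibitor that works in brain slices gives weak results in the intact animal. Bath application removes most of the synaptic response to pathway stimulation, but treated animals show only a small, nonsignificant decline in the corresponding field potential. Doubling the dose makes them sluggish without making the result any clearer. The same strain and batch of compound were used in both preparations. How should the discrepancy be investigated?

The likeliest explanation is too little free drug reaching the synapse. Sluggishness could be peripheral or off-target, so stop raising the dose.

- Test delivery first by infusing locally beside the electrode, against vehicle, starting around ten times the bath concentration. If that works, measure unbound brain levels after systemic dosing and adjust the route or timing.
- If it fails, check whether the field potential includes other pathways or volume conduction. Measure the early slope at half-maximal stimulation, and confirm its origin with a local blocker, such as NBQX for glutamatergic synapses.
- If both check out, repeat the slices at body temperature with physiological calcium, since release conditions can change drug sensitivity.

Monitor temperature and arousal, which both shift field potentials. If penetration is poor, use intracerebroventricular delivery or another inhibitor.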